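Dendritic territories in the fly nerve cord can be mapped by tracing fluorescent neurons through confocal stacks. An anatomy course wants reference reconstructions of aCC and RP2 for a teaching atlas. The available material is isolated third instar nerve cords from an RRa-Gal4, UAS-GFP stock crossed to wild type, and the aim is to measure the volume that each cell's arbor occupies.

Tracing requires visible GFP, and visibility here depends on copy number. Outcrossed larvae inherit one driver-GFP chromosome, which by third instar shows essentially only aCC. Two copies add RP2. These cords should thus supply only the aCC reconstruction. For RP2, breed homozygous parents together and image their offspring, locating it posterior to aCC. Because reports from different labs conflict, verify the pattern in a few fillets of each genotype: expect green terminals on muscle 1 with one copy, and also on muscles 2, 9 and 10 with two.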